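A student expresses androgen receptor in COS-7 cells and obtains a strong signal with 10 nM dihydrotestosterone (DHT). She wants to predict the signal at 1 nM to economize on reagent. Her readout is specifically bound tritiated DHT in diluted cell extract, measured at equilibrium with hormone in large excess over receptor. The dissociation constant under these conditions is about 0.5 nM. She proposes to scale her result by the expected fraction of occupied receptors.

Her counts come from hormone-receptor complexes. With free receptor R, free hormone c and complex B, equilibrium gives Kd = R × c / B. Substituting R = Bmax − B gives B = Bmax × c / (Kd + c).

A transcriptional reporter would add another stage, in which a promoter converts occupancy into expression. That response can be steeper and need much more hormone. In COS-7 cells, PSA can be nearly inactive at 1 nM and strong at 10 nM, although tandem elements respond at both. Labs disagree on how general this is, so anyone using a reporter should titrate it.

This student measures binding itself, so no promoter intervenes and her scaling is correct. Because hormone is in excess, c is approximately the added concentration. Occupancy is 10 / 10.5, or 0.95, at 10 nM and 1 / 1.5, or 0.67, at 1 nM. She should multiply her specific counts by 0.70 and go ahead, subtracting nonspecific binding as usual and checking the prediction on her first run.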